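Cells under stress may stop making the molecule by which we know them. After certain prenatal insults, some neurons in young mice lose their subtype marker. They can still be labelled through an enzyme made from that marker's gene, possibly because the enzyme persists. The marker count therefore falls although those neurons remain. The following case calls for the same distinction.

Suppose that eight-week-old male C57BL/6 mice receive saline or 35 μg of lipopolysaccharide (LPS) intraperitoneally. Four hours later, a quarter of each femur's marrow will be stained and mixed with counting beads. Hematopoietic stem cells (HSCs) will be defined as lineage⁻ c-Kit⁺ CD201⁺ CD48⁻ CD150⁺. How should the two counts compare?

This definition assumes that expression withstands the insult, and wherever it does not, changed cells pass for absent ones. LPS stands in for the prenatal exposure and CD201 for the neuronal marker. Analogy only raises the suspicion, but CD201 transcript and surface protein are known to fall by four hours. Expect a spurious depletion: if the positive fraction halves, so does the count.

No enzyme label is needed to recover these cells. At this dose and time, limited evidence shows stable numbers in the lineage⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ gate, so use it for both groups. Calculate HSCs per femur as (HSC events ÷ bead events) × beads added ÷ 0.25, and list CD201 percentage and intensity separately.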